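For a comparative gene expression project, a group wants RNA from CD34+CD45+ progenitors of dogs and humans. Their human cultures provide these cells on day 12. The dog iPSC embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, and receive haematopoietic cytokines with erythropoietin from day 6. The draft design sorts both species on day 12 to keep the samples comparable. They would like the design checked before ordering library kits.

A shared day 12 harvest could suggest that dog cells hardly make progenitors, or, with a loosened gate, pass off maturation as a species difference.

The reason follows from how the cells arise. CD34+ endothelial-like cells become enriched on days 3–5. Round cells emerge on days 6–7, when CD34 and CD45 are found together. By day 9 that overlap can be gone, and the growing floating population becomes largely erythroid. Recoverable progenitors equal viable cells multiplied by the double-positive fraction, so extra growth cannot compensate once the fraction nears zero.

Plan the dog sort for day 7, counted from attachment, even though the cytokines are only a day old. First stain daily on days 5–9 and choose the day with the largest product. If RNA is short, add wells. Match the species by stage and by colony potential after 14 days in methylcellulose, since the dog cells appear primitive-like and the human cells may differ. The dog timing comes from one protocol and apparently one line, so do not attribute it to species alone.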